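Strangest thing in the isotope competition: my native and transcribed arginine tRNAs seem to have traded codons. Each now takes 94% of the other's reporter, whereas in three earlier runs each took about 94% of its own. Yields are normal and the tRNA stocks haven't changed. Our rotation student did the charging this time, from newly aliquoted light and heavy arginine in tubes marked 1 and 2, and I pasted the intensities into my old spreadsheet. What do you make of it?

Almost certainly light and heavy have been swapped, either at the bench or in the spreadsheet. Getting the same 94% in the opposite direction is exactly what reversed labels predict. A real change in decoding would hardly give a perfect mirror image on both reporters with normal yields.

My first bet is that tubes 1 and 2 were filled or used opposite to your convention. Next is the paste: the export may list the isotopes or reporters in a different order from the one your old sheet assumes. Swapped tRNA tubes during charging, or swapped reporter templates or sample names, could give the same result.

Start with the raw spectra, since that takes five minutes. Read the light and heavy peaks by mass for one reporter in this run and one earlier run. If the same isotope dominates both, the error is in the spreadsheet. If the peaks really have flipped, ask the student to walk you through which tube went with which tRNA, without suggesting the answer. Then run a diluted sample of each tube on the mass spectrometer. Protonated light arginine is at m/z 175.1, and heavy is at 181.1 or 185.1 for the usual +6 or +10 label.

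If the tubes and notes look right, translate each leftover charged tRNA alone with its own reporter, using a trusted template aliquot. The product mass tells you which isotope it actually carried. If those are right too, suspect the reporter or sample identities and repeat from fresh aliquots.

Once you have independent evidence of the swap, correct the assignment, record why and keep the run. If it happened at charging, you have gained a useful label-swap control showing that the preference follows the tRNA. If you can't trace it, set this run aside and repeat with both label orientations side by side. For next time, mark the tubes with the isotope name and make the tRNA-to-isotope pairing an explicit entry in the sheet.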